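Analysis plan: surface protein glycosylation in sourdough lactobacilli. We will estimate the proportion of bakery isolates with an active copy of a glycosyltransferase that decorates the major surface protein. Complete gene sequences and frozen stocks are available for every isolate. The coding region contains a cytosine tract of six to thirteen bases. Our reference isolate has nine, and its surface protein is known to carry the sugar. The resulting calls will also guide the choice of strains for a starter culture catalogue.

Reading frame and enzyme function will be stored as separate variables. Tracts of six and twelve preserve the frame, but they remove or add an amino acid. Because a change that small can abolish activity, equating an intact frame with function could overstate the active fraction by as much as the combined frequency of those alleles.

**Initial calls.** For each length n, we will calculate d = n − 9. Isolates with d = 0 and an otherwise identical gene will be predicted ON. Where d is not divisible by three, they will be predicted OFF, unless the frameshift is late enough to spare the functional protein. Where d is a nonzero multiple of three, they will be recorded as "in frame, function unresolved", excluded from the ON count and left missing in binary fields, including the catalogue.

**Resolution.** Several independent isolates of each unresolved length will be examined by mass spectrometry of the surface protein, alongside the reference and a frameshifted control. This avoids the masking by neighbouring sugars that can affect antibody tests on whole cells. Tract length will be rechecked in the harvested cultures. A negative will be accepted only if the surface protein itself is detected, since its expression may vary independently.

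A length will become ON if the modification is consistently present and OFF if it is consistently undetectable. Disagreement among isolates sharing an allele will prompt examination of other pathway genes.

**Reporting.** With A isolates ON, U unresolved and N in total, the predicted active fraction will be given as A/N to (A + U)/N until testing is complete.

**Limits.** The precaution rests on evidence from one enzyme, with no established mechanism, so our other in-frame lengths may well prove active. Any promoter repeats will be calibrated separately, because reading frame does not apply to them.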